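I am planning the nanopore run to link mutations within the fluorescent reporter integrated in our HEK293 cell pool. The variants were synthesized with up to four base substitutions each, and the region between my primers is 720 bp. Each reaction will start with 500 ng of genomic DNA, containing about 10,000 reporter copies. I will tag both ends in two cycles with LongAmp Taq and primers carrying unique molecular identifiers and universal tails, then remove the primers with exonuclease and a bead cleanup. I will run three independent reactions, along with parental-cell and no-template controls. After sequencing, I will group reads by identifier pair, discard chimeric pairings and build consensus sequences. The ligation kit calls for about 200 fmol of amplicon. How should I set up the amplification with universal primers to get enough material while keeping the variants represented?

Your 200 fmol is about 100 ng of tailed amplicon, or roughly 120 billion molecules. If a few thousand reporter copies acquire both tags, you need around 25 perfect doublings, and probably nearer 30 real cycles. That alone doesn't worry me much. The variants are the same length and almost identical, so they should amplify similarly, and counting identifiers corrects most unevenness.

Would anything here call for more than an ordinary PCR? If you had a few dozen templates ranging from under one kilobase to ten, the short ones could outgrow the long ones, and purification between rounds might be worthwhile. Your templates are plentiful and all span 720 bp, so no variant has a length advantage. The tagging primers are removed beforehand, and your parental and no-template controls will show any unrelated products.

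Put all of each cleaned tagging reaction into its own 50 µL PCR with a proofreading polymerase, about 0.5 µM of each universal primer and a one-minute extension. Using all of it preserves the molecules you managed to tag. Choose the fewest cycles that give enough product, probably 25 to 30, by sampling a spare reaction every few cycles and looking for the expected band on a gel. Stopping before the plateau also limits chimeras. Then do a standard bead cleanup, quantify, barcode the three replicates and pool them equally to supply the 200 fmol.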